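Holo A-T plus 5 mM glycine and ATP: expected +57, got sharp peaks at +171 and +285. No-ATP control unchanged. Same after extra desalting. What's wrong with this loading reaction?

The loading is probably working and then overshooting, as some modules attach several residues when substrate is in excess. Your shifts match three and five glycine residues at 57 Da each, and their ATP dependence and survival through desalting point to covalent additions. I would consider these explanations, in order:

1. Glycine is oligomerising on the arm, perhaps as the tethered amine attacks further glycyl adenylate. Cut both glycine and ATP to about two equivalents per protein (20 µM each for 10 µM protein), leaving little for repeat additions. Run at pH 7 and 25 °C, quenching samples in 1% formic acid at 0.5, 2, 10 and 30 minutes. Look for +57, which would confirm single glycine loading.

2. Escaped adenylate or the thioester is acylating lysines or the N-terminus. The same milder conditions should help, as should omitting any pyrophosphatase.

3. You have a single glycine plus one or two TFA adducts, at 114 Da each. This would explain the missing even numbers, but your clean control and extra desalting argue against it. If the system has seen TFA, use fresh formic acid solvents and stronger source declustering.

The quickest test of where the extra mass sits is to remove ATP and glycine from the product, treat it with about 0.2 M neutral hydroxylamine for 30 to 60 minutes, and remeasure. A return to the holo mass puts everything on the thioester, whereas remaining shifts indicate amides elsewhere. Run apo protein through the loading reaction alongside, since any gain there cannot be on the arm.

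Phosphopantetheine ejection gives a direct answer if you can do it. The empty arm appears at m/z 261.13, and one, three and five glycines at 318.15, 432.19 and 546.23. Also check the raw charge states for +114 and +228, though their absence would not rule out multiple loading.

If it remains ambiguous, use glycine with both carbons labelled with carbon-13. True multiple additions will move to +177 and +295, while a single glycine with adducts moves each peak by only 2 Da. A tryptic digest can then locate any stable modifications.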